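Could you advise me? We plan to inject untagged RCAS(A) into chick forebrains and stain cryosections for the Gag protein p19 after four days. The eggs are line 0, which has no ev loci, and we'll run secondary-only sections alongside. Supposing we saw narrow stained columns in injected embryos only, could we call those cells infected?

Most people would worry about the secondary antibody sticking, but your secondary-only sections cover that.

You are also treating a standard stock as neutral, when its own genetics can set the reading. Common laboratory yeast, for instance, has a defective regulator that raises free heme, making healthy strains look deficient beside it. In ordinary certified chicks, inherited proviruses often make Gag in clone-like patches, in some flockmates but not others, so infection has to be mapped by the vector's subgroup-specific envelope.

That requires the proviruses to be present. They are the ev loci, and your line lacks them, leaving the vector as the source of p19. So yes, you could call those columns infected. Stain with AMV-3C2 as usual and score the positive cells.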